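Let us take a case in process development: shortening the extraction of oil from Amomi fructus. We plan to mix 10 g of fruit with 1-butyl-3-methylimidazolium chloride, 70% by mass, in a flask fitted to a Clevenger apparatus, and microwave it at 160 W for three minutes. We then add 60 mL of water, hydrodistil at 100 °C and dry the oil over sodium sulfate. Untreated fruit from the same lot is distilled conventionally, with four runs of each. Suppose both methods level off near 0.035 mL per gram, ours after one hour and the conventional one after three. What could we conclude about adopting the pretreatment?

I picture a molecule of bornyl acetate or camphor inside the seed. For three minutes, the ionic liquid around it absorbs microwaves and loosens the cell walls. The nominal input is about 29 kJ, enough to take this small charge well above 100 °C, although incomplete absorption and evaporating moisture will limit the rise. Could my molecule escape? It might vaporize, but the flask is already fitted to the Clevenger apparatus, so with the condenser running it is collected or returned. Opening the flask briefly to add water should lose little, especially after a short cooling. A substantial loss would also lower the final yield, and both methods give about 0.35 mL.

Could it react instead? Equal volumes would hide conversion of bornyl acetate to borneol or camphene. To matter, though, a sizeable fraction would have to react within a few hot minutes in a roughly neutral salt. Camphor and borneol are robust, and the ester needs stronger catalysis or harsher heating to react extensively. Added water then brings the mixture to around boiling, and my molecule distils within an hour, leaving the involatile salt behind. Its conventional counterpart spends up to three hours in hot, wet plant material. Unless the fruit scorches, I expect small shifts in minor constituents, with the main profile preserved.

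I would conclude that the pretreatment recovers the same amount of oil in about a third of the distillation time, saving nearly two hours per batch. Since both curves level off, this is faster release with no gain in yield. That supports adopting it at this scale, with a routine GC comparison to confirm the oil meets specification. For production, the time saved must still pay for the ionic liquid and its recovery.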